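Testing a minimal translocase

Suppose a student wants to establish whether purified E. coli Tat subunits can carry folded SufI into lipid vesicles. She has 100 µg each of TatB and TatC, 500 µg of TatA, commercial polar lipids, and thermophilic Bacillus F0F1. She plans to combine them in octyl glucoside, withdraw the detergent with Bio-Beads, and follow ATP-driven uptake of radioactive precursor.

Her mixture needs one more essential component, the E. coli glycolipid MPIase. Commercial lipids cannot be trusted to provide it, and omitting it leaves virtually no transport.

She should fuse four parts proteoliposomes with one part liposomes bearing 25% each of purified MPIase and dioleoylglycerol, all reckoned by phospholipid. Three cycles of freezing, thawing and sonication, followed by extrusion, yield vesicles with about 5% of each. Dioleoylglycerol alone cannot substitute and serves as her negative control.

Activity equals protease-protected SufI divided by input. Precursor-sized SufI counts, because the signal peptide may stay attached.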